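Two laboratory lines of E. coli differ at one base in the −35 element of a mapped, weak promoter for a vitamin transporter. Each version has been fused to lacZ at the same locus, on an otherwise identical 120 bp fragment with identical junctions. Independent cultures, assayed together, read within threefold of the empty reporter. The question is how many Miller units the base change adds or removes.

Each reading is promoter activity plus background: R₁ = P₁ + B₁ and R₂ = P₂ + B₂. Finding either P alone would require a −10 knockout of that fragment, since an empty reporter can exceed an insert's background and conceal weak activity.

Only the difference is wanted, however, and these constructs share everything but one promoter base. Thus B₁ and B₂ are effectively equal, giving R₁ − R₂ = P₁ − P₂. Subtract the two means as usual, with standard error √(SE₁² + SE₂²). No further construct is needed.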